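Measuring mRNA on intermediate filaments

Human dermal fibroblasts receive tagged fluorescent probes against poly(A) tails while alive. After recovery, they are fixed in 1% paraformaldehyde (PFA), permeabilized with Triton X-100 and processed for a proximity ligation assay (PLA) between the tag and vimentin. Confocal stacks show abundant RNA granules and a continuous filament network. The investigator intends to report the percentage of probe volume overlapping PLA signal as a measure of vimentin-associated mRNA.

A percentage reported now would probably understate the association. PFA can depress mRNA–vimentin PLA signal while leaving both probe fluorescence and vimentin staining looking normal. This happens in PBS and in the cytoskeletal buffer BRB80 alike. Crosslinking may obstruct antibodies or enzymes, though that explanation is untested.

Once probes have hybridized in living cells, fixation should serve the protein partner. Allow 15 minutes of recovery, immerse fresh coverslips in methanol for 10 minutes, and transfer them to acetone for 2 minutes. Solvents at −20 °C are customary. This should reveal more contacts with no noticeable reduction in probe volume.

Because the advantage is not established across antibodies, verify it by PLA in repeated parallel preparations of about 30 cells per fixative. Calculate puncta divided by probe volume as well as percentage overlap. Under each fixative, untagged probes should give about 0.2% overlap or less, and 6 mM acrylamide for 4 hours should almost eliminate signal. With methanol, expect overlap of roughly a tenth. Report it as a relative measure, since labeling is deliberately incomplete.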